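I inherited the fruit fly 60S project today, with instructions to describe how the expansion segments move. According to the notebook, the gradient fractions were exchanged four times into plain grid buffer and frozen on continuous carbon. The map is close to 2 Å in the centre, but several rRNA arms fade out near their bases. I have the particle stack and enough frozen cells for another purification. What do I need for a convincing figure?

Focused classification is the natural first move, but it cannot tell me whether handling caused the disorder. Those exchanges stripped out sucrose, which can damage a free subunit's periphery while sparing its core, even on carbon. I will purify again, concentrating in about 12% sucrose and freezing in about 1.2%. Then I will reconstruct equal numbers of old and new particles and filter both maps to 6 Å. Any arms that return were probably casualties of preparation. The supporting evidence is thin and from human subunits, so I will also try neighbouring concentrations.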